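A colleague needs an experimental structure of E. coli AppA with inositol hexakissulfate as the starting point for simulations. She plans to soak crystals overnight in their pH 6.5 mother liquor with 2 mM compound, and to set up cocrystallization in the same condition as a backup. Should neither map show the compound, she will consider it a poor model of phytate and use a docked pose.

Both routes are likely to fail, and that would not justify rejecting the compound. With AppA, unoptimized soaks of these crystals and cocrystallization leave no inhibitor density, yet the complex forms in a reformulated soak at pH 3.0. The probable reason is affinity, since inhibition falls around a hundredfold between glycine at pH 3.0 and acetate at pH 5.5. Her backup keeps the same unfavorable solution as her first attempt.

She can keep the growth condition, but should move the crystals into fresh 0.6 M glycine pH 3.0 containing 20% PEG 3350, 20% glycerol and 9 mM compound, without added salt. A 30 mM stock warmed to 42 °C supplies the compound, and 10–25 minutes at 16 °C is a workable exposure. The cryoprotectant should differ only in having 22% PEG 3350 and 30% glycerol. After checking diffraction, she should confirm the complete molecule in an omit map, because a single tetrahedral blob suggests a free anion.

My recommendation is to drop the cocrystallization trays and replace the overnight incubation with this short acidic soak.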